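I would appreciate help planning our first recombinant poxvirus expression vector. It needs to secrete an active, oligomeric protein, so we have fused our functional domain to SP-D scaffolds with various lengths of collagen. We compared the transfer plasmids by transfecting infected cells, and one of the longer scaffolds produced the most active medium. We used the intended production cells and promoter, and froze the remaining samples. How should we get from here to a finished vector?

Plan to build at least two viruses, one of them collagen-free, and postpone the choice until you can measure their output. A collagen-containing fusion can top your screen yet be made poorly from the viral genome, leaving a lower-ranked design clearly ahead. Matching the promoter and cells does not prevent this. Since activity in the medium is roughly concentration times activity per unit protein, even an intrinsically better molecule can lose on yield.

1. Fill any gaps in your panel. Include a scaffold with no collagen, and try the designs with and without a flexible linker joining the coiled coil to your domain. Keep the coiled coil and N-terminal peptide, which allow oligomers to form without collagen.
2. Select two or three active designs that differ structurally. Reserve a place for the best collagen-free one, as the collagen versions may all disappoint together.
3. Construct those recombinants now, in parallel, so that a failure does not cost another round of building.
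4. Confirm their sequences and titres, then infect production cells together with the same multiplicity and time to harvest.
5. Run dilution series of these media and your frozen samples in one assay. Take the dilution factor giving a fixed signal below the plateau as the activity, and see whether the ratios between designs have shifted.
6. Blot the media under reducing conditions with an antibody to an epitope they all share. Little protein means a yield problem, whereas plenty of protein with little activity suggests defective function or assembly. A non-reducing blot adds information only about disulfide-linked multimers.
7. Finish with the virus that gives the best activity per volume across repeat infections, once you have shown that it replicates as empty vector does.

I would tentatively expect better expression without collagen. However, this behaviour is unexplained and rests on narrow evidence from Copenhagen-strain vaccinia. For MVA, different partners or short collagen segments, it remains an untested risk that your comparison will resolve.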